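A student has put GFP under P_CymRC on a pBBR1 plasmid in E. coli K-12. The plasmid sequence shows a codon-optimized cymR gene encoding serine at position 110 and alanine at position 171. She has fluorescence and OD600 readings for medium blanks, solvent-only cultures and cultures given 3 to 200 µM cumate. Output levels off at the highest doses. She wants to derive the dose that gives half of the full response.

The usual approach is to keep the circuit, normalize its signal and interpolate. Its flaw appears when the repressor is the evolved CymR^AM, whose S110G and A171V substitutions raise basal expression and narrow the titration range on pBBR1. Tight, graded control then calls for reverting both. This plasmid already encodes Ser110 and Ala171, so the usual approach is right.

Each fluorescence reading, F, is the medium's background plus a contribution from the cells. That contribution equals the amount of cells times their average brightness. Within the reader's linear range, blank-corrected OD600 is proportional to the amount of cells. Dividing therefore gives expression:

E = (F − blank F)/(OD600 − blank OD600).

Call the solvent-only value E0 and the plateau Emax. Cumate can add at most Emax − E0, so the fraction of the response reached at any dose is:

f = (E − E0)/(Emax − E0).

Setting f to 0.5 gives E = (E0 + Emax)/2. She should plot E against log concentration for the nonzero doses, interpolate at that value and use the resulting dose with her present plasmid.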